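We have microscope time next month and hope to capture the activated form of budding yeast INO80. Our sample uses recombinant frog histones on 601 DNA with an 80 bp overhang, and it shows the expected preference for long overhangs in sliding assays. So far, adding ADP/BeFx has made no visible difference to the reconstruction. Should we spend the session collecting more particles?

Look-alike maps arise when yeast INO80 sits on frog histones, which probably keep it in a resting state while leaving overhang sensing intact. More particles are unlikely to help. Reconstitute with H2A, H2B and H3 from yeast, since only H4 can safely remain frog. Confirm the gain in side-by-side, single-turnover sliding reactions at 10°C with saturating enzyme and unchanged DNA, expecting a factor of several tens. Spend your session imaging that sample with and without the analog, and look for lobe closure, extra unwrapping and fading Arp8 module density.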